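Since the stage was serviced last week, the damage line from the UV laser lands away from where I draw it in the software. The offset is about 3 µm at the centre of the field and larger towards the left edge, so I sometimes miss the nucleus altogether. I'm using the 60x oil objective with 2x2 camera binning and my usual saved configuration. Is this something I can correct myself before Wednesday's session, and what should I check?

Yes, you can probably fix this yourself. An offset that varies across the field suggests that the calibration between the laser's steering mirrors and the camera needs redoing.

First check that the camera hasn't been rotated and any magnification changer is in its usual position. Back up your configuration, then run the targeting calibration with the 60x oil objective and 2x2 binning, using fluorescent marker ink on a coverslip of your usual thickness. Cover the whole field, and save the result into your configuration so it doesn't reload the old values.

Test lines at the centre and corners should land within about 1 µm. If they still miss, or look weak or blurred on one side, ask the engineer to check the beam alignment. Meanwhile, centre each nucleus before firing.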